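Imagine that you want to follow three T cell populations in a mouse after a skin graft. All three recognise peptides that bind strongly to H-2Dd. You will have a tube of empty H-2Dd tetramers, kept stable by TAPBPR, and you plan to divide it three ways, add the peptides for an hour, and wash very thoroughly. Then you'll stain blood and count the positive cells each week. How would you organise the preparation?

You should allow a night for it. Stop at an hour and TAPBPR stays on those tetramers, no matter how diligently you wash. You'll also need roughly two and a half times as much reagent to reach half-maximal staining. We know this for one high-affinity peptide, and the timing for other peptides and mouse alleles remains open.

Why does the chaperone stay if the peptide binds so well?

That hasn't been settled. Perhaps peptide enters the chaperoned groove slowly. Or perhaps TAPBPR is slow to depart, since we do know that it binds loaded H-2Dd too. Whichever it is, overnight loading lets you wash it away.

So leave each portion overnight with peptide, block with biotin, and wash the three separately. Run them on SDS-PAGE beside a portion given no peptide, and see that the TAPBPR band has disappeared. Since a catalyst can work in traces, also offer washed tetramer a different tight binder, and confirm that it won't stain that peptide's T cells. Mix your three reagents only after they pass both tests.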